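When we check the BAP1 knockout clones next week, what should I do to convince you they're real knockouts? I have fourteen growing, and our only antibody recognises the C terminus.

Show me disruptive edits in every allele, loss of protein and loss of function. A blank C-terminal blot alone could hide a truncated protein retaining the N-terminal catalytic domain.

1. Freeze all fourteen, then blot 30 µg of whole-cell lysate beside parental cells, including 25% and 10% parental loadings to show your detection limit. BAP1 runs at about 90 kDa, but keep the membrane whole to catch exon-skipped or reinitiated products.
2. Sequence a 500 to 800 bp amplicon around the cut in the negative clones, using Sanger with ICE or TIDE. Keep those with only frameshifts, ideally early in the catalytic domain.
3. Account for every copy. A single sequence could conceal a large deletion, so check with long-range or copy-number PCR.
4. Blot acid-extracted histones for H2AK119ub against total H3. It should rise in the knockouts.
5. Re-express BAP1. Wild type should reverse that rise and your phenotype, while C91S should leave H2AK119ub high.

If your guide cuts downstream of the catalytic domain, add an N-terminal antibody or targeted mass spectrometry. Reduced mRNA is supportive, but doesn't exclude a fragment.

Blots and genotypes are plenty for next week. Then take three independent clones forward with two control clones, and keep the slow growers, since BAP1 loss can slow proliferation.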